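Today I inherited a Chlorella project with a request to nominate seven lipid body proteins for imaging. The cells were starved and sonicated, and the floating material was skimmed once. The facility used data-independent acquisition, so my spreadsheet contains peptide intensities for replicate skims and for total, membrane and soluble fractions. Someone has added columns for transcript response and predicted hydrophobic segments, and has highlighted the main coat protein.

I have intensities, but a different detector cannot clean up a crude skim. Debris and possibly dislodged coat could leave real residents unenriched against every control. I therefore won't use the highlighted protein's ratio to set thresholds or reject the material, provided it is abundant and droplets stain intact.

I'll divide summed intensities by each protein's number of theoretically observable peptides, normalize within samples and average. Reproducible, abundant proteins qualify outright, apart from obvious contaminants. The transcript and hydrophobicity columns won't overrule that ranking. This extends thin evidence, so I'll check the fusions against a neutral lipid stain.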